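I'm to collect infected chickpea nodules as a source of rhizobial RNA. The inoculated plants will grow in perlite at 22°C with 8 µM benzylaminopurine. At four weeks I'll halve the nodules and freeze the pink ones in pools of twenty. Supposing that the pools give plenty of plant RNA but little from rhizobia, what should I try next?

Before grinding harder, I should notice that one trait admits material to my tubes, and that its reputation comes from untreated plants. Under new conditions, other things can share an identifying trait and get collected too. Ancient faeces with a human lipid profile can be full of dog DNA, possibly because dogs shared people's food, so sorting by lipids risks mixing producers.

My intruders would be pseudonodules, which this cytokinin induces without rhizobia. They would dilute the bacterial RNA, and I'd blame the extraction.

Mature chickpea pseudonodules can have pink centres and even peripheral vascular bundles, so halving can't establish infection. Next time I'll freeze one half of each structure separately and cut 100 µm sections from the other, however pink. I'll stain with 0.05% toluidine blue at pH 4.4, alongside references from uninoculated hormone-treated and inoculated solvent-treated plants. A frozen half joins a pool only if its partner shows large central cells with dark purple contents.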